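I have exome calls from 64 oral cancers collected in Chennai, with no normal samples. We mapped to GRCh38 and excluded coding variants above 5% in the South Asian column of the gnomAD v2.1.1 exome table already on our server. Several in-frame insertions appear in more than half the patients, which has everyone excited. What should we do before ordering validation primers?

The usual approach trusts one large database because common frequencies are estimated precisely, but that precision applies only to alleles it lists. Very common insertions can be missing altogether, so yours may be inherited.

Normalize the calls and reannotate with current South Asian frequencies, leaving unmatched entries as missing. Exclude anything above 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or an Indian panel.

The exome update alone could increase exclusions by tens of percent. Evidence across ancestries is thin, so run both releases on the same calls and calculate 100 × (new removed − old removed) / old removed. See whether your insertions were previously blank.

Review quality flags and allele numbers for the new exclusions, since artifacts and real mutations can be among them. Look up surviving insertions in another Indian resource, and mark them as possibly germline if most carriers have allele fractions of 40–60%. Primers can confirm that an insertion exists, but proving it somatic takes matched normal tissue.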